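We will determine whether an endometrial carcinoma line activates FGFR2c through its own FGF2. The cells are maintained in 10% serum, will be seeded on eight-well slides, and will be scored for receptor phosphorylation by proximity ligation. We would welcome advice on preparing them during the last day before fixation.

Review: Whatever you choose will act on living cells just before you assess them, and a taxing preparation can depress their normal functions. T cells from the brain's outer membrane reportedly survive stimulation less well if the tissue is digested first, possibly because digestion stresses them.

Here the customary preparation is overnight starvation. It can suppress the cells' own FGF2, probably interrupting the loop, while added FGF2 still works. You could reject a real loop with a sound positive control.

Make 10% serum your main condition, with 0.5% alongside for the same 16 hours. In each, test vehicle, 10 ng/mL FGF2, 300 nM of the FGFR inhibitor infigratinib, and both together for 30 minutes. Other labs find FGF loops that survive starvation in other cells, so check yours by staining for FGF2 in both arms, without added ligand.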